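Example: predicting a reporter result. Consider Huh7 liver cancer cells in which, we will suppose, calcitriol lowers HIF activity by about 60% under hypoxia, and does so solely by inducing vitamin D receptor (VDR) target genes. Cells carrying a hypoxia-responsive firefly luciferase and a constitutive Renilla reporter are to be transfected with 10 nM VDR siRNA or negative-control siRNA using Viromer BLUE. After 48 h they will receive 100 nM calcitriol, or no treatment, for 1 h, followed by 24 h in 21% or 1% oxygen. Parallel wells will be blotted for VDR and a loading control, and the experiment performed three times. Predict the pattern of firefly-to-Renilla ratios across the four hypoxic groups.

The obvious prediction is that calcitriol lowers the ratio in control cells and loses much of that effect after VDR knockdown. Setting untreated hypoxic cells with control siRNA to 100, their calcitriol-treated counterparts should read about 40. Untreated knockdown cells should stay near 100, since little ligand is present to activate the receptor, and treated knockdown cells should move back towards 100.

What could undo this is the receptor that remains. An siRNA commonly removes roughly 70–90% of its target, and 100 nM calcitriol is far above the concentration needed to occupy VDR, so essentially all the surviving receptor will be activated. If a small pool were enough to induce the relevant genes, the treated knockdown cells would still read near 40, and a wholly VDR-dependent effect would look independent of it.

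That would require either poor knockdown or a large receptor reserve. Neither is especially likely here. Huh7 cells transfect readily, 48 hours allows several rounds of VDR turnover, and the blot will expose a failed knockdown. Liver-derived cells also tend to express modest amounts of VDR, and calcitriol responses generally weaken as receptor abundance falls. Saturating ligand cannot replace missing receptor.

The expected pattern therefore holds, with a rescue that is probably incomplete. The four ratios should be about 100, 40, 100 and, as a rough estimate, 70–90. Some remaining suppression is what residual VDR would produce and needs no second pathway to explain it.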